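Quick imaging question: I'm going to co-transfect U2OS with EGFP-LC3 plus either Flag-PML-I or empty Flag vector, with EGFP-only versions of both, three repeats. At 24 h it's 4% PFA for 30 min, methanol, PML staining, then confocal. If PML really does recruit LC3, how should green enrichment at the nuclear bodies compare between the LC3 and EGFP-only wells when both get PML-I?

I'll start with whether free EGFP-LC3 could swamp the bound pool. Roughly, a nucleus is 1,000 cubic micrometres, and ten to twenty PML bodies occupy only a few of those. At around 1 µM, the nucleoplasm holds about 600 LC3 molecules per cubic micrometre, so a body needs only a few hundred extra to double its signal. Overexpressed PML should supply thousands of molecules per body, and filling some of those sites would barely dent the free pool. Very bright cells could saturate the sites and lose contrast, but transient transfection should give plenty of moderate expressers. Supply also looks fine, since EGFP-LC3 is only about 43 kDa and is normally plentiful in the nucleus.

Next I wonder whether fixation could erase the difference or manufacture one. Binding may turn over in seconds while PFA takes minutes to act, so the fixed ratio needn't equal the live one exactly. Still, thirty minutes of crosslinking before methanol should retain much of both the bound LC3 and soluble EGFP. Methanol may dim the fluorescence, but it should do so similarly in bodies and nucleoplasm, which largely cancels. To lose the result, processing would have to strip LC3 selectively from the bodies or trap plain EGFP there just as strongly, and I see no reason to expect either.

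So if PML recruits LC3, I expect clearly higher green enrichment in the EGFP-LC3 plus PML-I wells. The body-to-nucleoplasm ratio should be above 1, with green spots matching the PML stain, while EGFP plus PML-I should sit near 1, or slightly below if dense bodies exclude it. I can't predict the exact fold difference, but comparing cells with similar green and PML levels should show it. The empty-vector LC3 wells may show weaker enrichment at endogenous PML bodies, which would fit the same interpretation.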